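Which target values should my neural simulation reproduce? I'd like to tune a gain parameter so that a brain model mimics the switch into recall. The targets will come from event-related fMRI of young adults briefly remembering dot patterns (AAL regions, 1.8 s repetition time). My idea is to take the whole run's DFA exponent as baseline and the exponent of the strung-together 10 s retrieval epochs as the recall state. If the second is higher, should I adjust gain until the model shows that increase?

No. In visual working-memory fMRI like yours, stringing together short, phase-locked epochs generally raises the exponent above the intact run's, so you would be tuning gain to a difference that you cannot attribute to recall. Build the baseline similarly: chop an equal length of rest into nonoverlapping 10 s pieces and shuffle them. Expect most of the intact task-rest gap to vanish. Fit both series over identical small scales, and put your simulated BOLD through the same cutting and joining. Use retrieval minus shuffled rest, overall and per region, as your target.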